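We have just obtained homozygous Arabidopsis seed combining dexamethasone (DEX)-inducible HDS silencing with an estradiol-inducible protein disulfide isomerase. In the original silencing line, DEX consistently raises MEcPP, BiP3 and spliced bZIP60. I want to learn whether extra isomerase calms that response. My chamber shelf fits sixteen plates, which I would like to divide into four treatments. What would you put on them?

Most people would give the new line vehicle, DEX, estradiol or both. That layout makes isomerase induction inseparable from estradiol exposure. Estradiol can suppress both your markers without any XVE construct, leaving silencing and MEcPP intact, so a useless transgene could appear protective.

Put DEX on all sixteen plates instead. Assign four each to the original line with estradiol's vehicle (1), the original line with estradiol (2), the new line with vehicle (3), and the new line with estradiol (4). Group 2 matters more now than an unstressed baseline, although you forgo measuring induction over baseline.

Start estradiol after germination to avoid stunting, and use the mildest exposure that reliably yields protein.

Score each plate as y = Ct(reference) − Ct(marker). Using group means, the isomerase's log2 effect is (y4 − y3) − (y2 − y1). Report it with the confidence interval for the genotype × estradiol interaction from a two-way ANOVA. Verify similar silencing, and check groups 1 and 3 for background differences. Estradiol's suppression is thinly documented, so let y2 − y1 tell you its size in your conditions.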